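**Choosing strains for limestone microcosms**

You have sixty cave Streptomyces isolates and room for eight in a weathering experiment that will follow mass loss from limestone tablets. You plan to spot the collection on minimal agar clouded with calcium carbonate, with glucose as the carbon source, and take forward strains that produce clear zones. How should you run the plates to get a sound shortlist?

**Likely problem:** On minimal agar, glucose stops many cave Streptomyces from clearing carbonate. Feeding sugar to encourage acid seems sensible, but at 5 g/l you should expect only about a third as many halo formers as without it. You could discard most of your candidates before building a single microcosm.

**Procedure:**

1. Make the main plate from minimal agar with 2 g/l CaCO₃ and no added sugar. One standard base contains, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. The glucose effect has not been verified with asparagine as the nitrogen source, so try the base on a small scale.
2. Spot about twelve isolates in duplicate on this agar, both with and without 5 g/l glucose. Keep uninoculated plates beside them.
3. Incubate for 4 weeks at 28°C, then record growth and clearing separately.
4. If neither medium clears, examine growth and reconsider the nitrogen source before rejecting any strain.
5. Screen all sixty under the same conditions on the sugar-free agar. Add the glucose version if it revealed extra dissolvers in the pilot, or if you need every candidate. Roughly a tenth of strains clear only when glucose is supplied.

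**Changing the base:** Nutrient agar diluted 1:100 behaves the opposite way, with glucose enabling some strains to clear. It still finds far fewer dissolvers than minimal agar without sugar, so it is a poor substitute.

**Making the selection:** A halo identifies a candidate, while the microcosms will test whether it weathers limestone. Choose eight strains that clear reproducibly, using the sugar-free plate as your primary screen, and compare their tablets with uninoculated controls.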